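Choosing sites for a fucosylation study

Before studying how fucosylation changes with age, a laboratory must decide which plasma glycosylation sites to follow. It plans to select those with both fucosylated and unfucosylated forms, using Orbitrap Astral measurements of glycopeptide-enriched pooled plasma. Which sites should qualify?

Such data arise when the instrument fragments everything within successive mass windows, producing spectra usually matched to a library. FragPipe 22.0's default glyco-N-DIA library loses almost half of the previously identified glycopeptides, and losing either form can wrongly disqualify a site.

Searching the spectra directly in Byonic roughly doubles the matches. Use 3 Th windows, a plasma database, up to two MS1-derived precursors per scan and a 1% peptide false discovery rate. Select sites where both forms recur in at least two of four replicates, with convincing peptide-containing glycan fragments and monoisotopic assignments.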